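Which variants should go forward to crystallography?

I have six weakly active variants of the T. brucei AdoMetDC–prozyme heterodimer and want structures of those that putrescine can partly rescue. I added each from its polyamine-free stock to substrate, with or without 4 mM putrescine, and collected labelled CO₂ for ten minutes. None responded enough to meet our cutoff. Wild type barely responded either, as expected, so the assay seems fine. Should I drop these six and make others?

Keep them until you have repeated the measurement with a preincubation. Putrescine seems to take a long time to activate this enzyme, even in the millimolar range, so a rescuable variant could miss your cutoff in the first ten minutes. Wild type offers little reassurance. Its full response is only about 1.2-fold, whereas some impaired heterodimers can gain 20- to 40-fold in kcat/Km.

For each variant, set up substrate-free tubes with and without 4 mM putrescine, using up to 15 µM protein if activity is low. Leave both capped at 37°C for two hours. Then add prewarmed labelled substrate without changing the putrescine level, seal with the trap and stop with acid while turnover is linear. Rank the variants by their blank-subtracted rate ratios.

Nobody can tell you a correction factor for your old counts, and support for exactly two hours is thin. Follow your leading candidates through three hours of preincubation. Basal activity is said to be stable, but a fragile variant might decay without putrescine and look falsely rescued. Choose crystallography targets after that check.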